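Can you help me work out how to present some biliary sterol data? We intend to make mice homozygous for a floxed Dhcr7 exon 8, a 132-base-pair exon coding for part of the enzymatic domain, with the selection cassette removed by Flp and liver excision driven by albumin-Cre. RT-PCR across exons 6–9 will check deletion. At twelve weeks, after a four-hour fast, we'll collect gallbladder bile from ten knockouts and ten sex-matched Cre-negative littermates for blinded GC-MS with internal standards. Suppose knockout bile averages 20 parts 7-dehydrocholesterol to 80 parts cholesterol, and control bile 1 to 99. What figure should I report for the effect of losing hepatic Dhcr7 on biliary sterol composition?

I notice first that 132 is divisible by three, so joining exon 7 to exon 9 keeps the reading frame. The transcript should escape nonsense-mediated decay and could yield a protein lacking 44 amino acids. Could that still work? It would need to retain appreciable activity for these data to seriously understate the effect of losing the enzyme. DHCR7 is a multipass membrane reductase whose sterol and NADPH sites depend on tightly packed helices, and even single substitutions can cripple it. Removing 44 residues from its enzymatic domain is very likely to inactivate it, and the large accumulation of substrate fits that. I would expect a shorter RT-PCR product, and would not read its persistence as a failed knockout.

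Then I wonder whether the remaining 80% cholesterol implies incomplete excision. It need not, because hepatocytes take up lipoprotein cholesterol made in other tissues, along with any from the diet, and secrete it into bile. Albumin-Cre is also generally efficient in hepatocytes by twelve weeks. That imported cholesterol is part of the real phenotype of a liver-specific knockout, so I see nothing to correct for.

For the arithmetic, 7-dehydrocholesterol rises from 1% to 20% of the two sterols combined, which is 19 percentage points, or a twentyfold increase in its share. Its ratio to cholesterol rises from about 0.010 to 0.25, roughly 25-fold. I would lead with the percentages, since either fold change is sensitive to the small control value.

I would report: "Hepatocyte-specific deletion of Dhcr7 increased 7-dehydrocholesterol from 1% to 20% of biliary cholesterol plus 7-dehydrocholesterol, a rise of 19 percentage points." Add the confidence interval from the individual mice and plot each animal's percentage by genotype, stating the diet, age and four-hour fast in the legend.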